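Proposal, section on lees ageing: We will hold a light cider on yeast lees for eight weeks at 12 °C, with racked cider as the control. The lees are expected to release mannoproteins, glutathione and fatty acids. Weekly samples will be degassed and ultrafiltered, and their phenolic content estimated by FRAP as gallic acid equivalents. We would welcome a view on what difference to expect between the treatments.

Review: The treatment changes the chemical surroundings of the compounds being measured, while the calibration assumes that their response is fixed. In a reaction-based assay, a newcomer can raise or lower the yield from an unchanged quantity of analyte, and the shift is then mistaken for a treatment effect.

The newcomer to watch is glutathione. I suspect that the lees samples will read higher than their phenolic content warrants. This could suggest that ageing enriches phenolics, or conceal a real loss by adsorption to the yeast. How much it matters depends on the thiol-to-phenol ratio reached.

For scale, FRAP on pure compounds can read about double when thiol outnumbers phenol two to one, and almost fivefold for certain pairs. A glutathione-only control would show very little of this. Reactions with quinones are a plausible explanation, but simple recycling estimates tend to come out low, and the bias in cider needs measuring directly.

Please assay each sample with and without mercury(II) acetate, added ahead of the FRAP reagent, and budget for its toxicity and disposal. The target is about 2.5 moles per mole of thiol. With release unknown, titrate to a plateau free of turbidity. Show that mercury leaves the blank alone and brings a standard mixture within about 10% of its phenol-only value, then base the phenolic comparison on the masked results.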